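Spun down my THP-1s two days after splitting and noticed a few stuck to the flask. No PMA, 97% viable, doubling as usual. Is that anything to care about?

No, that's normal. A few THP-1s often stick to the plastic without PMA, particularly in tissue culture treated flasks, and 97% viability with the usual doubling time points to a healthy culture.

Just carry the suspension cells forward and leave the stuck ones behind, without scraping. Keep them at roughly 0.2 to 0.8 million per ml, splitting before they pass 1 million. If the sticking bothers you, use a fresh or untreated flask at the next split.

I'd only look into it if the attached fraction keeps growing over several passages, lots of cells flatten and spread, or growth slows. In that case, check for overgrowth or a new serum lot, test for mycoplasma, and thaw an earlier vial if it persists.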